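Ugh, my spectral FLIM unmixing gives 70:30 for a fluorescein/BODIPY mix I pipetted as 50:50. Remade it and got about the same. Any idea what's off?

My best bet is that the unmixing is reporting each dye's share of the photons, while you pipetted shares of the molecules. Fluorescein only needs to be about 2.3 times brighter on your setup to give 70:30, and excitation wavelength and filters can do that. Getting it twice makes a pipetting slip unlikely.

To check, image each dye alone at the concentration it has in the mix, with identical settings, and subtract a buffer blank. If the counts are about 70:30, the unmixing is fine. Divide each unmixed signal by that dye's counts per micromolar and renormalise. Check whether your software reports amplitudes or intensities, since amplitudes need multiplying by lifetime to give photon shares.

The next suspect is the real concentration, which would also skew that test and survive remaking from the same stocks. Many BODIPYs aggregate in water or stick to plastic, so measure the absorbance of both working solutions. If the BODIPY is low or its band is broadened, dilute it fresh from DMSO into glass or low-binding tubes, or try some ethanol in all samples and references. Keep the buffer around pH 8 to 9, because fluorescein dims as it approaches neutral and below.

If the single dyes give equal counts but the mix still reads 70:30, suspect the references. These dyes can have very similar spectra and fairly close lifetimes, so a small timing or spectral shift moves a lot of signal between them. Record new references in the same session and buffer, with peak absorbance below 0.05 and the count rate low enough to avoid pile-up. At 80 MHz neither dye fully decays between pulses, so use measured decay patterns or an incomplete-decay model.

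If some bias remains, run 25:75, 50:50 and 75:25 mixtures. A constant factor between measured and pipetted ratios is a simple calibration, and otherwise you can use the series as a correction curve.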